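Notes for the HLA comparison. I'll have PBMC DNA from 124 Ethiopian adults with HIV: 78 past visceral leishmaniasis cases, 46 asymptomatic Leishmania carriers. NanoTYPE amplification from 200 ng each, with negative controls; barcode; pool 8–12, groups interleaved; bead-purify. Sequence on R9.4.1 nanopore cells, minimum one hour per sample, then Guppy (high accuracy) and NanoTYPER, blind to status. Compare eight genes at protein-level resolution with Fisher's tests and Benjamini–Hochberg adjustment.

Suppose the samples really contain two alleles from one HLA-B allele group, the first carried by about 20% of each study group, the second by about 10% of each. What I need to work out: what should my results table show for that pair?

Two alleles in one HLA-B group may differ by only a base or two, and R9.4.1 reads carry roughly 5% error, so could the pair be merged or swapped? That would take very thin coverage or a systematic error at the distinguishing positions. An hour per sample should normally give hundreds of reads or more per gene, and a true heterozygous base appears in about half of them, well above the noise. The main systematic weakness is homopolymer length, whereas protein-level differences are usually substitutions, which long reads also phase. The pair should resolve, and interleaving and blinding keep occasional miscalls from favouring either group.

For the first allele, 20% means about 16 of 78 cases and 9 of 46 asymptomatic carriers. For the second, 10% means about 8 of 78 and 5 of 46.

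The table should show two separate rows at two-field resolution, with carriage near 20% and 10% in both groups, odds ratios near 1, confidence intervals spanning 1, and no significant association before or after Benjamini–Hochberg adjustment.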